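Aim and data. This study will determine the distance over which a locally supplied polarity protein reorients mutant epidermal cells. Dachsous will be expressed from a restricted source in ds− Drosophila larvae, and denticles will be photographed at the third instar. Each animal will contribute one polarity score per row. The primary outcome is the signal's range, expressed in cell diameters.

Observed shifts combine true signalling with changes that occur without it, so comparison with plain mutants alone can overstate range. We will therefore also express the construct in ft− animals, which lack its binding partner. Each mutant will have a separate driver-only baseline. Assuming similar nonspecific effects, each row's estimate will be the ds− change from baseline minus the ft− change from baseline, with a 95% confidence interval across animals. Range will be the greatest distance at which this interval supports turning toward the source, with all intervening cells also qualifying.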